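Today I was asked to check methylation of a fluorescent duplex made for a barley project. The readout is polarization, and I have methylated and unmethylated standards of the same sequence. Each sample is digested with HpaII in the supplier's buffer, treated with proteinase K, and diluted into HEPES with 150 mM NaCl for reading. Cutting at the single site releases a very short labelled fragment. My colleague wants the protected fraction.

Do I have any reason to change the buffer? Physiological salt causes trouble when the signal depends on tandem MBD1 choosing between methylation states. That protein binds them almost equally at 150 mM NaCl, probably through electrostatic contacts, and can need 300–400 mM to discriminate. Reports vary between labs, so with that reagent I would check both probes across a salt series.

Here, though, HpaII does the discriminating during digestion, and the protease then destroys it. No methyl-binding protein is present during the reading. Polarization simply reflects whether the dye is on an intact duplex or a small, rapidly tumbling fragment. Extra salt has no nonspecific protein binding to suppress.

I will keep the buffers as written. I will process both standards alongside the samples and include uncut DNA to confirm that digestion worked. Provided that brightness is unchanged and known mixtures respond linearly, the protected fraction is (sample − unmethylated standard)/(methylated standard − unmethylated standard). I will report that value with the spread among replicates.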